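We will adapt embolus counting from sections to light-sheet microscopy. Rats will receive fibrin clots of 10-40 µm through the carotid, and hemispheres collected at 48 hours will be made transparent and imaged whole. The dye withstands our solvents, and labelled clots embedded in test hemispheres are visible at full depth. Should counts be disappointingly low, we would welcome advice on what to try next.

Review: Poor optical sensitivity is the obvious suspect, but the embedded clots answer that. I would question the long wait before the only observation, since short-lived objects escape even an excellent instrument. Microscopists taking infrequent frames miss most visits of PP7 coat protein to RNA, which for unknown reasons last just seconds. Only the sampling problem is shared, but here too a low count could wrongly condemn a working method.

In sections, on limited evidence, small clots can be undetectable in rat vessels and parenchyma within 24 hours, despite lasting days in mice. I suspect the same in whole hemispheres. Try collecting immediately after injection and at 1, 3, 6 and 24 hours, co-injecting a low dose of differently coloured, non-degradable microspheres that tolerate the solvents. Clearance should appear as abundant early clots that dwindle while the spheres remain.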